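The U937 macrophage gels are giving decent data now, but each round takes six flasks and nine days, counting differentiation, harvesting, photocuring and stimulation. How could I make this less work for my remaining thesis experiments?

I'd shrink the cell requirement and get more from each round, keeping the differentiation and curing as they are so your new data stay comparable.

Start by listing the figures your thesis still needs and dropping conditions that don't serve one. Two or three gels per condition are usually enough, since independent rounds provide your n. Run several stimuli against shared controls, and collect supernatant from the same gels you use for imaging or RNA. Freeze supernatants and lysates at -80°C and assay them in batches.

If your readouts have signal to spare, halving the gel and medium volumes at the same cell density takes you from six flasks to three. Compare both sizes once, because thickness affects curing and diffusion. If you need every cell, use larger flasks instead: two T225s equal six T75s.

To save calendar time, keep a suspension stock growing and start a round on the same day each week, timed to avoid weekend handling. Make single-use aliquots of PMA, peptides and stimuli, and reserve enough of one serum and polymer lot to finish.

Freezing differentiated cells or differentiating inside the gel could save more work, but either can change survival and phenotype. I'd only spend time validating those if you have more than about six rounds left.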